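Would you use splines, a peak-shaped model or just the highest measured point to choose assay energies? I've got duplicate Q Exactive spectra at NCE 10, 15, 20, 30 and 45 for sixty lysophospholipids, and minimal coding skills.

I'd use the highest measured point, with a quick look at its neighbours. Five energies in duplicate are too few to support much fitting: splines can invent maxima, and a peak-shaped model imposes a shape the data may not follow. The optima are usually broad enough that a few NCE units matter little.

In Excel, make a pivot table with lipids as rows, NCE as columns and the mean intensity of your intended quantifier fragment as values. Use absolute intensity, because a fragment's share of the spectrum can rise while its signal falls. Divide each row by its maximum and apply a colour scale.

Then group the lipids by class and adduct. They should behave similarly, so choose one energy per group that keeps its members within about 10 to 20% of their best signal. This also stops one noisy duplicate deciding the setting. Where two energies are indistinguishable, take the one that suits the rest of the class.

Your widest gaps are above 20, so if a group peaks at 30 and sensitivity matters, run 25, 35 and 40 on a few representatives. If it is still climbing at 45, try 50 and 60. Those few injections will tell you more than a fitted curve.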